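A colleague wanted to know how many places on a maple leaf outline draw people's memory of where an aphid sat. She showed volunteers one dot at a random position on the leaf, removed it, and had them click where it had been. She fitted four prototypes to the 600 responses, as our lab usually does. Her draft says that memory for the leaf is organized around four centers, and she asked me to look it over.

The four came from her model. Single reproductions carry little signal, so such fits can both miss attractors and misplace them. Moving the prototypes to the leaf tips would leave the count untested. For now, she should write that it was imposed and may be too low.

To measure it, she needs serial reproduction, which accumulates shared biases. She should start about 500 chains at uniformly random positions, show each dot for one second, wait one second, and collect the click on a randomly shifted leaf. Each response becomes a new person's stimulus, for about 20 rounds or longer if the distribution is still changing.

She should then smooth the endpoints with Gaussian kernels about 0.025 of image size wide, expecting graded regions near margins and tips. Only peaks that survive splitting the chains in half and varying the smoothing should count, and exposure and kernel width belong beside that number. Because responses also collect where noise is low, claiming attraction requires neighboring errors to point the same way more often than chance.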